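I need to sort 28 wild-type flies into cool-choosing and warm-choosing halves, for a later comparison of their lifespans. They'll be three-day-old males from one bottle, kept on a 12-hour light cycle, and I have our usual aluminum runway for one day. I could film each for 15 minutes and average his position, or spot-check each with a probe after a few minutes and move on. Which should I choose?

Filming sounds more careful, but it buys detail about each subject by pushing the subjects further apart in time. If the thing being measured moves meanwhile, I can end up with better individual records and a worse comparison between them.

Fifteen minutes plus handling, 28 times over, is nearly eight hours. Preferred temperature goes up across the light period, so my warm half would be enriched for males who happened to go last. With the categories partly scrambled, I could miss a real difference in lifespan.

What would the footage add? A fly alone on the runway settles in about three minutes, and his reading then is much the same as at 10, 15 or 20. That is simply what has been observed, on modest evidence, but it leaves little reason to track him when I have no interest in his route.

I'll take the spot check. On an earlier day, I'd like to confirm the timing on our runway with about a dozen spare males each at 3, 10 and 20 minutes. For the sorting itself, I'll let the 18–30°C gradient equilibrate for ten minutes, give each male three undisturbed minutes, and probe once where he sits. With a minute for retrieval and a gradient check, I can start at 14:00 and finish all 28 before 16:00.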